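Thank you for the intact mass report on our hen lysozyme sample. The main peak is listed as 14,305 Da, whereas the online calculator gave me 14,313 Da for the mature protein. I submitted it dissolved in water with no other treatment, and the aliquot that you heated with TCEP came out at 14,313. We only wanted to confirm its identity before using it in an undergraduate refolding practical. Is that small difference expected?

Yes, that is exactly the difference expected, and the result confirms that your sample is mature hen egg white lysozyme.

The calculator assumes that all eight cysteines are reduced. In native lysozyme they form four disulfide bonds, each of which removes two hydrogen atoms, so the average mass falls by about 8 Da, from 14,313 to 14,305 Da. Heating with TCEP broke those bonds and restored the calculated mass, which also shows that the protein you submitted had its four disulfides formed.

No further analysis is needed before the practical. Keep some untreated protein as the students' 100% activity reference, so that they can calculate their refolding yields against the same batch.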